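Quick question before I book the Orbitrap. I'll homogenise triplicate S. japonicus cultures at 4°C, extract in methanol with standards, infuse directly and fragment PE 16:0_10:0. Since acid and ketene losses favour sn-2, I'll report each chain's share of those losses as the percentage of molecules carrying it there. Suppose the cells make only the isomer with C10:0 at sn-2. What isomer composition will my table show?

Your table will show a mixture even though the cells make one isomer. It will probably list C10:0 at sn-2 as the majority, with a substantial, spurious minority at sn-1.

The trouble is that favouring sn-2 doesn't mean losing only sn-2. A pure PE loses chains from both positions, at different rates. If the preference were three to one, purely for illustration, you would report 75% PE 16:0/10:0 and 25% PE 10:0/16:0. All three cultures would agree nicely, because they share the same fragmentation chemistry.

Could the shorter chain upset the rule itself? It could shift the ratio, as could collision energy, although I'd still expect the stronger losses to point to the right major isomer. But that leaves you without a known ratio for the pure compound. With direct infusion, both isomers would be isolated at the same m/z, so your spectrum alone can't distinguish ordinary sn-1 loss from a real second isomer. Standards added for quantifying total PE won't settle that either.

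To get percentages, run both positional isomers of known purity, alone and in known mixtures, at the same collision settings, and read your samples against that curve. Alternatively, digest with phospholipase A2 and identify the chains retained in the lyso-PE, ideally after isolating this species. If you book the run without either, report the intensity ratio and describe it as consistent with C10:0 predominantly at sn-2.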